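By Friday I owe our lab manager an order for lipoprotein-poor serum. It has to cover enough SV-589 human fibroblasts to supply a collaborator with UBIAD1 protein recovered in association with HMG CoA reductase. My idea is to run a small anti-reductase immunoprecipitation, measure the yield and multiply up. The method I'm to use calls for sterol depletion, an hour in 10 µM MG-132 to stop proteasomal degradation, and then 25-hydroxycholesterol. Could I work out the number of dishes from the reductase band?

The collaborator needs UBIAD1, and the reductase band is a poor guide to that. With sterol-treated SV-589 cells, MG-132 means more reductase and more of its partner Insig-1 in the precipitate, but less UBIAD1. I'd be buying serum to scale up the poorer condition, and judging it by a band that flatters it.

So the pilot and the full preparation both go without MG-132. I'll deplete for 16 hours with 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate, then give 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C. Reductase will be declining by then, but UBIAD1 will have bound. I'll lyse cold in 1% digitonin and precipitate, with a control IgG in parallel.

For yield, I'll measure UBIAD1 above the IgG background against a standard of known amount, within the blot's linear range. The number of dishes is the UBIAD1 requested divided by the UBIAD1 recovered per dish. Serum volume is dishes × depletion medium per dish × 0.10. I'll place the order from that inhibitor-free yield.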